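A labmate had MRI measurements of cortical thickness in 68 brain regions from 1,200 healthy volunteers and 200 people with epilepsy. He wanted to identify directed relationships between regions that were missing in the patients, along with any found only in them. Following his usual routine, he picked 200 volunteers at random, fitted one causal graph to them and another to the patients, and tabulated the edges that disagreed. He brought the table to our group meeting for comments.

Lopsided datasets like these arise because healthy volunteers are easy to recruit while patients arrive slowly through a clinic. The bigger group can reveal weak relationships that the smaller one also has but cannot show, so shared edges look lost in disease.

His reduction to 200 volunteers curbs that artifact, but it also hides edges that really are exclusive to volunteers. Over a whole network, that loss is usually the greater harm. Matching is useful for the opposite question, where the evidence for an edge comes from the patients. Single fits are also unstable, so he should redo the work as follows.

1. Draw 200 patients with replacement many times, fitting a graph each time. Call the proportion containing a given edge P.
2. Do likewise with 1,200 volunteers drawn with replacement, giving Vfull. Rank volunteer-only edges by Vfull − P.
3. Draw many sets of 200 volunteers without replacement, giving Vsub. Rank patient-only edges by P − Vsub. The amount subtracted tends to fall while no patient information is lost, so AUROC generally holds or improves. Precision does not reliably benefit, so he should also try P − Vfull if false leads are expensive.
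4. Simulate network pairs with 1,200 and 200 observations and realistic densities, effect sizes and distributions. Calculate AUROC and precision-recall area for each direction, for both adjacencies and oriented edges.
5. Use those simulations to select an algorithm, such as PC or FGES, and a threshold, for instance the one maximizing F1.

The simulations matter because this advice rests largely on sparse linear Gaussian networks with size ratios up to ten. It is untested for hidden confounding, which is plausible in brain measurements, and for edges that merely change strength. The scores remain heuristic, and a weak common edge can still rank as volunteer-only. Any further scanner time should go to patients first.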